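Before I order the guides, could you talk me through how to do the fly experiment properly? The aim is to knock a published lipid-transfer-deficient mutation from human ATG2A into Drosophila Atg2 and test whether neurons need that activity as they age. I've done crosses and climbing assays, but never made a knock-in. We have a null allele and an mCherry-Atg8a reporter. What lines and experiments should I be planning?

Before ordering, check whether your exact mutant still tethers membranes. Some transfer-deficient ATG2A mutants may tether poorly too, even with normal expression and localization. If untested, have a collaborator compare liposome capture by purified mutant and wild type, titrating the protein. Without intact tethering, a phenotype shows that neurons need those residues, but can't single out transfer.

I'd make mutant and matched wild-type knock-ins, then test each over your null. First check by alignment and AlphaFold that the residues are conserved and face the groove.

- Use two guides and a donor with a removable DsRed marker, sequencing the injection stock before ordering. Give both alleles the same small tag to compare protein levels.
- Keep two independent lines each and backcross for six generations.
- Check viability early, because Atg2 nulls die before adulthood. If yours does, use a rescue transgene you can excise in adult neurons.
- Measure climbing, brain vacuoles, Ref(2)P and mCherry-Atg8a at about 5, 20 and 40 days. Atg8a puncta alone don't establish flux.
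- Rescue with wild-type Atg2 in adult neurons, using GeneSwitch or Gal80ts, to show that any decline is neuronal.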